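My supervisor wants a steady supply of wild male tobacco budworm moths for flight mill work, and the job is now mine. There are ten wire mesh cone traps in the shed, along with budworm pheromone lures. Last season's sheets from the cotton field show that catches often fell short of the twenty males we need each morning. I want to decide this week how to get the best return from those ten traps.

Fresh lures alone won't help gray mesh show up against cotton. Corn earworm males apparently follow brightness as well as pheromone at night, and white cheesecloth improves their capture by an unpredictable margin. Budworms might respond similarly, but that needs testing. I'll wrap the cone and collector on five traps, keeping the passages open, and match each with a bare trap carrying the same lure. Partners will change places nightly. I'll convert the rest only if live counts and shares of each pair's nightly catch favor the cloth.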